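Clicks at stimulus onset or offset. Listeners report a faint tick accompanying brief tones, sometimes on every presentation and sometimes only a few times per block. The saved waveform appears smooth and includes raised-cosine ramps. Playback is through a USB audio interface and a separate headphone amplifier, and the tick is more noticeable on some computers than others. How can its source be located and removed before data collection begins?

The likeliest cause is buffer dropouts, since the tick is intermittent and varies between computers. Raise the buffer to 1024 samples or more, use ASIO or exclusive mode, match sample rates, and disable USB power saving and audio enhancements.

Ticks on every presentation suggest the device is unmuting or truncating the ramp. Keep one stream open and pad tones with 100 ms of silence.

To locate it, play a file of zeros, then record a hundred tones from the interface and from the amplifier. Ticks with zeros implicate switching, scattered discontinuities indicate dropouts, and ticks only after the amplifier suggest overload or DC offset. If both recordings are clean, lengthen the ramps to 10 to 20 ms and try other headphones.

Repeat this on every testing computer at your highest level.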